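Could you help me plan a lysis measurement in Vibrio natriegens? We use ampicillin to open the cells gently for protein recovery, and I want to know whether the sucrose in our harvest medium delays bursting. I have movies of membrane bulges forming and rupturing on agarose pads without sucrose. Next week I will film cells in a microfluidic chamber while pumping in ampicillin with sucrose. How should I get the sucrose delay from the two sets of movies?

You need a third set, filmed in the chamber without added sucrose. Even gentle flow can detach bulges. An attached bulge grows toward rupture because its membrane tension is pR/2, where p is turgor pressure and R is bulge radius. A detached one stops growing and can persist, so comparing with pads could credit sucrose with a delay caused by the pump.

1. Match the new control to the sucrose run in device, flow rate, ampicillin dose and medium switch.
2. Take a frame at least every two seconds, and keep filming long enough to follow bulges lasting tens of minutes.
3. Start timing when the fitted radius passes a fixed threshold you can resolve, such as 0.2 μm. In cells with several bulges, use the first to burst.
4. Score detachment whenever a gap opens or a bulge moves independently of its cell. Inspect any that stop growing, and follow bulge and body separately once they part.
5. End timing at rupture, taking the radius from the previous frame. Tally separately events shorter than one frame or one second, whichever is longer. Censor bulges that wash away or outlast the movie.
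6. Give each condition's detached fraction, and show lifetimes with and without those bulges. Analyze detachment as a competing outcome. Simply deleting these bulges introduces bias, since long-lived ones have more chances to detach.
7. Compare sucrose with the chamber control using bootstrap intervals and a distribution-free test, as lifetimes tend to be roughly exponential.

The evidence for this flow effect is limited and comes from E. coli, so check it in your organism. Plot radius against time for the longest survivors, looking for plateaus after separation. If attached control bulges also outlast those on pads, examine other platform differences and repeat with the pump slowed or stopped.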